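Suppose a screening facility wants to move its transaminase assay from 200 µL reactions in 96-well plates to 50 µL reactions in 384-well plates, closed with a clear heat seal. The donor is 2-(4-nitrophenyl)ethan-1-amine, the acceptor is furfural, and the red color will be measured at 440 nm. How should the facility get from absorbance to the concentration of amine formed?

Both the seal and the volume are changing, and this assay's color is a solid whose location matters. In 200 µL reactions shaken upside down, it collects on clear adhesive film as a transparent layer, with absorbance about linear from 0.1 to 1.0 mM consumed pyruvate.

Let c be product concentration, V the volume, S the film area over a well and f the fraction of precipitate collected. The deposit per unit area is proportional to fcV/S. For an even layer, neglecting color left in the liquid,

A − A(blank) ≈ kfcV/S = mc,

where k is an optical constant and m is the calibration slope. Hence c ≈ [A − A(blank)]/m.

Miniaturizing can alter V/S, and a heat seal may alter f, so the old slope cannot be borrowed. Replacing the seal removes the deposit altogether.

The facility should therefore react 0.1–1.0 mM pyruvate standards to completion over 24 h in the new plates, shaking them inverted and reading upright through the original seal. If a layer forms and the response is linear, it should screen within that range using the new slope. If not, it should use adhesive-sealed 96-well plates.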